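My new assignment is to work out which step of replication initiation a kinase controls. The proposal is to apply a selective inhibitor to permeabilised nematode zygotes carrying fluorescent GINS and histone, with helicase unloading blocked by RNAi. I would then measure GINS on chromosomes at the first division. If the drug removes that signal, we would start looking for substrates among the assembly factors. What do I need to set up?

I should film each zygote from meiosis II through division, with the inhibitor acting before replication begins. In C. elegans, losing the activator SLD-2 can leave mitotic chromosomes with little CMG even though GINS was recruited, so my endpoint could send us after the wrong substrates. Either idle helicases are unstable or fewer complete ones may be made, and I have no favourite between those guesses.

I need evidence that the kinase is inhibited, a solvent control, and DNSN-1 and SLD-2 depletions as assembly and activation benchmarks, all under npl-4 RNAi.

If GINS arrives but is gone by division, I will try scoring it on the still-condensed maternal chromosomes. Slow decondensation more likely reflects missing DNA unwinding than a separate effect on chromatin, but either initiation defect can produce it. The useful distinction is whether GINS is there during the wait.

Absent GINS with normal licensing will send me towards assembly substrates. Persistent GINS, backed by bound CDC-45 and weak early EdU labelling, will send me towards activation substrates.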